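When does a second test add nothing? Consider a mouse engineered so that cells making a certain protein glow. Antibody staining for that protein may match the glow perfectly, simply because the glowing reporter carries a scrap of the protein and is itself being stained.

Or consider a coiled-coil dimer that looks like a long rod by both crystallography and AlphaFold, yet forms a short bundle in solution. Rival packings have similar energies, which probably misleads both methods, and weighing the dimer cannot separate them. Both cases offer several observations that a single fault can survive.

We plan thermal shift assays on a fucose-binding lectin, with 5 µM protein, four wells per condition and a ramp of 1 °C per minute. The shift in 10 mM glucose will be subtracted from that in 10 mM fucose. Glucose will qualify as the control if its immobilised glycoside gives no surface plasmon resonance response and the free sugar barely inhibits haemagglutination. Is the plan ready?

Here, too, one fault could survive both qualifying tests. Imagine a separate pocket that takes glucose with its anomeric hydroxyl pointing inward. The chip's tether prevents entry, so the sensor, like the crystal, misrepresents what happens in solution. Haemagglutination, like the antibody, gives the reassuring answer either way, because that pocket holds no red cell. Any stabilisation by glucose would then be subtracted as background, understating the effect of fucose.

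The plan needs one more step, since a sugar can fail both assays and still rival the main ligand in affinity. Measure fucose, glucose and alternative controls directly by calorimetry, injecting 20–50 mM sugar into about 50 µM lectin, and pick one with negligible occupancy at 10 mM. Without a calorimeter, compare concentration series of several dissimilar sugars against buffer alone before subtracting anything.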